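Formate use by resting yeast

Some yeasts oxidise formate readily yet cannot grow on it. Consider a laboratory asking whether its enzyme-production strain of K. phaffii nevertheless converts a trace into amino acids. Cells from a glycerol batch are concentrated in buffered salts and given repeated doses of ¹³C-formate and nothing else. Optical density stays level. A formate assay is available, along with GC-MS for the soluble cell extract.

Such cells should be harvested after about one day, while they are still consuming formate. Longer exposure seems more sensitive, but by the third day most free metabolites can have lost label despite dosing. The probable explanation is that this poor fuel leaves cells starved, allowing unlabelled biomass carbon to dilute the pools.

At each dose, 5 to 12 hours apart, divide the fall in formate concentration since the last dose by time and cell density. A sharp slowdown calls for immediate harvest.

Quench tracer cultures and unlabelled controls in 60% methanol at about −27 °C, filter without delay, and extract in hot 75% ethanol. After correcting for natural isotopes apart from the analyte's own carbons, express isotopologues as fractions. Labelling is the M+0 deficit against controls, which must themselves match theory within 5%. The deficit must exceed both control error and replicate variation. Serine and methionine fragments without the carboxyl carbon best distinguish direct incorporation from CO₂ refixation.

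The optimum is not precisely known, so additional samples at 2 and 72 hours are advisable.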